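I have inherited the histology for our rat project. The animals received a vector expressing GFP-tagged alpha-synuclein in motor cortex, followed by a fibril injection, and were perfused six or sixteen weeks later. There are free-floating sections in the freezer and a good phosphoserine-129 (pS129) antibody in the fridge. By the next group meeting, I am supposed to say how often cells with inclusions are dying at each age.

First I need to decide what counts as an inclusion. Green plus pS129 sounds rigorous, but in seeded synuclein-GFP mice the few inclusions without pS129 often sit beside pyknotic nuclei. That rule could throw away the very cells I was asked to find. I don't know whether rats with a vector behave similarly, so my scoring has to reveal it.

I'll set size and brightness cutoffs on vector-only animals, hide the antibody channel, and mark intense compact or flame-shaped GFP. After matching each body to a nucleus in the stack, I'll record pyknosis and, independently, pS129. Each rat's result will be pyknotic inclusion-bearing cells divided by all GFP-defined inclusion-bearing cells. Splitting that by pS129 will show whether the stricter rule would have mattered. Spare sections can go to anti-GFP, ubiquitin and TUNEL, to check that the negatives are real aggregates in dying cells.

I also need GFAP, NeuN and Iba1 on neighboring sections. By sixteen weeks, long-lived astrocytes may hold most inclusions, and a falling pooled rate could conceal continued neuronal death.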